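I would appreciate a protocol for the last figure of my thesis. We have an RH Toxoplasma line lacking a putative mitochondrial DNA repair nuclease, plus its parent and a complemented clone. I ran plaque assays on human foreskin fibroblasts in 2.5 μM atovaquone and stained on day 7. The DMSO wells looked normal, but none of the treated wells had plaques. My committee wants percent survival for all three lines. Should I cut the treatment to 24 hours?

No. Keep the exposure continuous and extend the treated plates to about day 12. Parasites with impaired mitochondrial DNA repair can survive atovaquone while growing too slowly to make plaques by day 7. A 24-hour pulse would tell you about recovery after washout. Even a dose well above the EC50 can separate strains, given time.

1. Infect confluent fibroblasts with about 500 tachyzoites per well. Prepare early, main and spare treated plates, plus separate DMSO plates.
2. After 4–5 hours without drug, aspirate the medium and uninvaded parasites. Add 1.5, 2.5 or 3 μM atovaquone, or matched DMSO, and leave it until fixation.
3. Avoid moving the scoring plates. Examine the spares at high magnification on days 5 and 7. Clusters of healthy vacuoles with no clearing are survivors that need longer.
4. Fix the early treated set on day 5. Fix DMSO plates on days 5–7, before plaques run together.
5. Fix the main plates for all three lines together around day 12. This timing comes from just one mutant lineage, so move it according to when your spares show countable plaques.
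6. Use methanol and crystal violet, then count every plaque, however small, under a stereomicroscope.
7. Calculate each line's survival as 100 × atovaquone plaques / DMSO plaques. Put both fixation days in the legend.

Many plaques on day 5 would suggest resistance. Plaques that emerge only later would suggest tolerance. In that case, recover parasites from an unfixed day-12 well and repeat the assay. High survival with an unchanged lag argues that the whole population is tolerant and that you have not merely picked out rare mutants.

Run pyrimethamine and clindamycin for the same extended period to check specificity. Your complemented clone may be only partly rescued, since old mitochondrial DNA damage can remain. Finally, late plaques cannot tell you whether parasites replicated slowly or rested and regrew as the drug decayed.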